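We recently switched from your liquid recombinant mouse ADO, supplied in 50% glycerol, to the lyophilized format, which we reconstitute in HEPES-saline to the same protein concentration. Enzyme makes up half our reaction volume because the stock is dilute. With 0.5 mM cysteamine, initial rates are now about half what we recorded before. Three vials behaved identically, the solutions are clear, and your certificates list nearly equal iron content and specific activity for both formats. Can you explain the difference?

The likeliest explanation is the missing glycerol. Because enzyme makes up half your volume, your old reactions contained 25% glycerol and your new ones contain none. Three matching, clear vials and comparable certificates make damaged enzyme unlikely.

The switch could act in three ways, with the first probably dominating:

- Concentrated glycerol activates mouse ADO, apparently by helping cysteamine bind the iron productively through both thiolate and amine. At 0.5 mM cysteamine you are well below KM, where losing 25% glycerol is enough to roughly halve the rate.
- If you use an oxygen sensor, glycerol lowers oxygen solubility, so a calibration based on water would have overstated your earlier rates. Use the appropriate solubility for each medium.
- HEPES-saline may have changed the final pH or salt concentration. Measure the pH of the complete mixture and match your old conditions.

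To check, run the reconstituted enzyme with and without 25% final glycerol, using fresh cysteamine and an enzyme-free blank for each. Include any remaining liquid enzyme in the same final buffer.

If glycerol restores the rate, reconstitute in half your usual volume and add an equal volume of glycerol once dissolved to match your earlier work. Don't substitute sucrose, PEG-200 or BSA, which can inhibit the enzyme. If the rate stays low, match pH and salt next, and if the gap persists, send us both lot numbers and your traces. For a new series, working without glycerol is fine with a fresh baseline, provided the lower activity is enough for you.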